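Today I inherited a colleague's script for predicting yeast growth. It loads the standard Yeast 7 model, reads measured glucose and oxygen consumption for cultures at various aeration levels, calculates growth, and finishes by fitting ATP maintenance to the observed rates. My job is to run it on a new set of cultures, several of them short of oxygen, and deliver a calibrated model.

The fitting comes too early for my liking. Unedited Yeast 7 overestimates growth at high glucose-to-oxygen ratios despite both uptake constraints, because it can cycle material through r_1117, a mitochondrial aspartate transport reaction with no known experimental basis. The fit would absorb some of that error into maintenance and hand me a misleading parameter.

My first edit goes directly after loading: `model.reactions.get_by_id("r_1117").bounds = (0, 0)`. The real aspartate-glutamate exchanger stays as it is. With fitting switched off, I'll maximize growth in the edited and original models and compare their residuals along the uptake ratio.

Any leftover surplus at high ratios needs explaining. For the culture with the largest surplus, I'll find the solution with the least total absolute flux at maximal growth. A heavy cycle that persists there is probably paying for growth, so I'll check its reactions against the literature, shut unsupported ones in turn, and recompute every culture each time.

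Then I can switch the fitting back on. My handover should mention that this correction is untested for anaerobic cultures.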